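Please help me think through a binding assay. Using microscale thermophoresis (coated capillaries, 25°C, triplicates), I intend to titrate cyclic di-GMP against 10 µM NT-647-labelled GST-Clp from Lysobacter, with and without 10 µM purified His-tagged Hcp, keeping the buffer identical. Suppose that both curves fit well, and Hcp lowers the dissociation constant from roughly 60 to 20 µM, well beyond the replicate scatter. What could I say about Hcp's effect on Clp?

Since the buffer and labelled protein are the same, the comparison turns on what else 10 µM Hcp could do in the capillary. One possibility is a generic effect of adding protein. However, that is only about 0.2 mg/mL, occupying roughly 0.02% of the volume, whereas appreciable crowding takes tens to hundreds of mg/mL. Viscosity will barely change, and a constant offset in thermophoresis would alter the baseline without moving the midpoint.

Sticking deserves a little more thought, because it need not cancel between the curves. Hcp could block surfaces and change the amount of Clp available. But your capillaries are coated, and Clp is already at 10 µM, so surface losses should be small. Moreover, with one site per Clp, bound ligand contributes only about 5 µM to the midpoint, so even a large change in available Clp could not explain a 40 µM shift. If Hcp mopped up cyclic di-GMP, binding would look weaker, which is opposite to your result.

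Hcp might also contact GST or the dye. That could change the signal amplitude, but it would have to alter nucleotide binding on Clp to shift the affinity threefold, which is much less likely than an effect on Clp itself. An unrelated His-tagged protein at 10 µM would be a useful confirmation, and I would expect it to leave the curve unchanged.

You can reasonably say that Hcp increases the apparent affinity of GST-Clp for cyclic di-GMP about threefold in vitro, corresponding to roughly 0.65 kcal/mol. This is consistent with Hcp favouring the nucleotide-bound state of Clp. Use a fit that accounts for ligand depletion, and specify 10 µM Hcp, since its effect may not be saturated. The result does not yet identify the contact site or show an effect on DNA binding or transcription in cells.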